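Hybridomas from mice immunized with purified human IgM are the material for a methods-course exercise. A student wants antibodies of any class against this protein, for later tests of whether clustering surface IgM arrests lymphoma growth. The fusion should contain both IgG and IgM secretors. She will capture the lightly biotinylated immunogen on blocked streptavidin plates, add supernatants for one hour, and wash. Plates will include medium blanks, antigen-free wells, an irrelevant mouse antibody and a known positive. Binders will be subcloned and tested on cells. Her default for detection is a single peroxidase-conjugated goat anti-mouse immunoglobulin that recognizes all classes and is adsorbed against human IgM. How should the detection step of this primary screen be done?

I need the detection reagent to see mouse antibodies of every wanted class, to ignore the human IgM on the plate, and to give a signal that can be traced to antigen binding.

The obvious danger is that anti-mouse immunoglobulin cross-reacts with the antigen, which is itself an antibody. Her conjugate is adsorbed against human IgM, and medium blanks on captured antigen will reveal any residual binding. Could adsorption have removed recognition of mouse IgM? It removes antibodies to shared epitopes while leaving those to mouse-specific ones, and the reagent is stated to recognize all classes. Both IgG and IgM secretors should therefore register.

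Next I wonder about the supernatants. Culture medium can contain free biotin, but the antigen is captured beforehand, and biotin leaves streptavidin too slowly for much displacement in an hour. Light biotinylation should leave most epitopes intact. Any serum proteins are washed away before the conjugate arrives, and their background would show in the medium blanks. Sticky mouse IgM or streptavidin binders could look positive, but the antigen-free wells address those, while the irrelevant antibody reports general nonspecific binding and the known positive confirms that capture and detection work.

Would separate class-specific conjugates improve her choices? A single reagent won't give equal signals for equal amounts of IgG and IgM, and signal also depends on concentration and avidity. That would matter for ranking affinities, but she only needs to identify binders. Her later purpose doesn't impose a class either, since both bivalent IgG and multivalent IgM can cluster a receptor. Some binders may recognize features of soluble IgM that are absent or hidden on the lymphoma surface, but a different secondary would not identify them, and the planned cell tests will.

Nothing here calls for a change. She should run the primary screen as planned, with the single peroxidase-conjugated, human-IgM-adsorbed goat anti-mouse immunoglobulin, and subclone the wells that show antigen-dependent signal.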